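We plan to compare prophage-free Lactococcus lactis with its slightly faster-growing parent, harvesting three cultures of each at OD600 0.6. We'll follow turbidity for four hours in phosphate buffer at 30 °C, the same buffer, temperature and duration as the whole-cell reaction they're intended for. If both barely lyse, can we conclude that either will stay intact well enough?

**Best answer:** Unequal growth rates might seem a problem, but harvesting at matched density takes care of growth stage.

A negative result from one gentle condition is more suspicious, because some traits count only under a strain that the test leaves out. Improved enzyme-secreting fungi can look ordinary when young, probably because their secretion machinery isn't yet busy. Likewise, lactococci can look alike in plain buffer at 30 °C, or in Triton X-100, yet differ without detergent at 37 °C.

To mislead you, though, the test must omit something that the cells will later face. Yours reproduces their working conditions for the full working time, provided that the buffer includes whatever substrates the reaction uses.

So yes, go ahead at 30 °C. Read every 15 minutes and calculate percentage lysis as 100 × (1 − ODt/OD0) from blank-corrected values. If it stays low in all cultures, report that both strains remain largely intact for four hours under your reaction conditions.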